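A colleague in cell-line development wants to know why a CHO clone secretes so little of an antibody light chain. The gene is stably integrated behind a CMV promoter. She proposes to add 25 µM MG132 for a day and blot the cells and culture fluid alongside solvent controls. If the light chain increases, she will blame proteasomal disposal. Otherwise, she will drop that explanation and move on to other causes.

The plan is right to sample both fractions, but it could discard the proteasome explanation wrongly. An inhibitor can reduce the supply of the protein being tested. In chicken LMH cells, a day in 50 µM MG132 cuts CMV-driven serum amyloid A mRNA, and the protein dwindles both inside and outside the cells. This is unproven for a light chain in CHO, so she should find out as part of the run.

The essential addition is light-chain RT-qPCR on DNase-treated RNA from every condition on the gel. She should use equal RNA input, examine the unnormalised reference Ct values, count viable cells and confirm that polyubiquitin rises.

Should message or viability decline, 1–10 µM for 2–8 hours is the first alternative to test, again with RNA measured. I recommend approval with a revised decision rule. She can interpret the bands normally when inhibition is effective, the cells are healthy and the transcript is unchanged. If transcript and protein both drop, she should keep the hypothesis open and test turnover by a short chase.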